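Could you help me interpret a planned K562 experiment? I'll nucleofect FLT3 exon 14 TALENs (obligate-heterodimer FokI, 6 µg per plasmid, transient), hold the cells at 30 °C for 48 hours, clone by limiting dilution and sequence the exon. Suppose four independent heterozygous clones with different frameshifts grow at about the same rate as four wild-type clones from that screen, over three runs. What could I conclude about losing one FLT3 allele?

The wild-type clones shared the nucleofection, cold treatment and cloning, so they are the right comparison, and four different frameshifts give you independent tests of the same loss.

Could cuts elsewhere in the genome be misleading you? With equal growth, off-target mutations would have to conceal a real FLT3 effect, either by offsetting it in all four heterozygotes or by slowing all four controls to the same degree. Such a coincidence is very unlikely in independent clones, particularly with transient expression and obligate-heterodimer FokI limiting stray cutting. The result also makes biological sense, because K562 proliferation is driven by BCR-ABL1 and the line expresses little FLT3.

Compare the groups with each clone as one replicate, and give the difference in doubling time with its confidence interval, which shows how small an effect you could have missed. You could conclude that losing one FLT3 allele has no detectable effect on K562 growth under these culture conditions.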